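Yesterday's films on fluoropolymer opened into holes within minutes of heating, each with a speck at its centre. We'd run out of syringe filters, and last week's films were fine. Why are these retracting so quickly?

Almost certainly, particles from the unfiltered solution are nucleating the holes. Your film doesn't wet the fluoropolymer, so it survives above its glass transition only while nothing starts a hole. A speck of dust or undissolved polymer removes that barrier, and the low surface energy, often helped by slip, lets the edge retract quickly.

Remake the solution in a clean vial, let it dissolve overnight, and pass it through a 0.2 µm PTFE filter if it's in toluene or a similar solvent, discarding the first few drops. Use a glass or rubber-free syringe. If you can't borrow a filter, centrifuge in solvent-compatible tubes at around 10,000 g for 15 minutes and take only the top half. Standing it for a day or two helps, but only with larger particles.

The other candidate is dirt on the fluoropolymer, especially if that went on unfiltered too, or in the water bath if you float your films. To tell, inspect a bare substrate and a film spun on clean silicon in dark field. Specks on the first implicate the substrate, and specks on the second implicate the solution. If both are clean, change the bath water.

Yesterday's films won't heal, so remake them, and heat one test piece before committing the batch.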